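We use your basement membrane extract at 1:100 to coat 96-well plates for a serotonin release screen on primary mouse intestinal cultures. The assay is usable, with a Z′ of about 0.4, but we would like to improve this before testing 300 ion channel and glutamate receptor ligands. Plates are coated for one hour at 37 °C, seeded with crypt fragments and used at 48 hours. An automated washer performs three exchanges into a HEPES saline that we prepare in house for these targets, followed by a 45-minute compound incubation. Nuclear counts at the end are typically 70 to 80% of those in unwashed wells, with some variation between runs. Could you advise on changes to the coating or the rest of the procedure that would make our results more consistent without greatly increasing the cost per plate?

I would check the saline and washer before changing the coating, since the 20 to 30% cell loss is the most likely source of your variability.

- Check whether your saline omits magnesium, as buffers for NMDA receptor work often do. Crypts can detach quickly without it, probably because integrins need it to hold the matrix and calcium is a poor substitute. If so, use 1.2 mM MgCl2 and 1 to 2 mM calcium for both washes and incubation. Magnesium blocks NMDA receptors and could hide hits, so for those ligands pilot 0.6, 0.3 and 0.1 mM over the full 45 minutes. There is no established safe minimum, so choose the lowest that matches 1.2 mM for retention, basal release and positive control response.
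- Reduce washer shear by dispensing slowly against the wall and raising the aspiration pins to leave 30 to 50 µL. Bare patches in the same position in each well point to this cause. Use warm saline and check that background serotonin stays low.
- If losses persist, try coating at 1:50. Thaw on ice, dilute in cold serum-free medium, use one lot throughout and never let the coat dry. A poly-D-lysine undercoat is an inexpensive fallback.

One trial plate can separate these causes. Compare your current saline with and without added magnesium, washer against gentle hand washing, and 1:100 against 1:50, with unwashed wells as the reference. Imaging after washing and again after incubation will show when the cells leave. If your saline already contains about 1 mM of both ions, skip that comparison.

Uneven seeding is the other likely limit on Z′, because enterochromaffin cells are sparse. Keep fragments similar in size, resuspend them frequently while dispensing, and fill the edge wells with buffer. Expressing release as a percentage of total serotonin (supernatant plus lysate) corrects for this better than nuclear counts, although it doubles the measurements. Spin the supernatants before reading so that detached cells do not contribute. Cells lost during incubation also shrink the lysate and inflate the percentage, so distrust hits with reduced total serotonin.

Before screening, I would aim for over 90% retention and a Z′ of at least 0.5 on three independent preparations, with matched DMSO and positive controls on every plate.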